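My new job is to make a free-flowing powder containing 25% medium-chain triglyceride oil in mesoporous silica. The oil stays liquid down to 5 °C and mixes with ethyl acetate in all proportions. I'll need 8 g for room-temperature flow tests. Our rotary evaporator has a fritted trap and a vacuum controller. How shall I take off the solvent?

Fine silica blowing into the condenser is the obvious worry, but the frit will catch it.

I'll be concentrating a solution over a porous carrier, where a cool solute may crystallize before it gets inside. That is probably why fenofibrate releases more slowly after evaporation at 40 °C than after boiling at atmospheric pressure. But it requires something that can reach saturation and solidify. This oil has no solubility limit in my solvent and is liquid at my working temperatures, so there are no crystals to prevent.

I'll mix 2 g of oil with 100 mL of ethyl acetate and 6 g of silica, evaporate at 40 °C under vacuum as usual, and dry to constant weight.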